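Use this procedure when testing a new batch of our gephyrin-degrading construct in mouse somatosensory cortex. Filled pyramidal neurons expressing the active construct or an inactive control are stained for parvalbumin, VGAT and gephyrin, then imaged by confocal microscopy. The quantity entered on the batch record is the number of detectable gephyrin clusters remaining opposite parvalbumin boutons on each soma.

Requiring gephyrin causes trouble when the goal is total synapse number, because roughly a fifth to a third of inhibitory synapses on these somata can lack detectable signal. Here the requested quantity is gephyrin clusters themselves. A contact without one rightly adds nothing, so use ordinary paired-spot counting.

1. Stain and image both groups together with identical settings, so brightness is comparable.
2. Code the files and reconstruct each soma, so expectations cannot guide selection.
3. Detect gephyrin with one fixed threshold, because adjusting it per cell would conceal depletion.
4. Count clusters at the somatic membrane opposite parvalbumin-positive, VGAT-positive boutons. Inspect every plane to exclude clusters in neighbouring cells.
5. Confirm bright gephyrin in nearby untransduced cells at the same depth, since poor staining would resemble degradation.
6. Average by animal and compare with the inactive control. Reports of baseline gephyrin coverage are mixed, so check yours in those controls.
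7. Record the result as gephyrin clusters per soma, because that is what was measured.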